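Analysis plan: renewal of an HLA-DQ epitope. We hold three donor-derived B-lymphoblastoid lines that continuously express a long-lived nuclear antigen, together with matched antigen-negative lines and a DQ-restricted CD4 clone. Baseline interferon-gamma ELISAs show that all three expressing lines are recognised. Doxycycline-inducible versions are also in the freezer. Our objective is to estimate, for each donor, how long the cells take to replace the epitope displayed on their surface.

We will measure recovery after acid stripping of the continuously expressing lines. The inducible versions could add days of antigen accumulation to the estimate.

PBS-washed cells will spend 20 minutes on ice in pH 3.1 buffer (0.131 M citric acid, 0.066 M Na2HPO4). We chose this duration because it can abolish class II recognition as well as class I, which a short rinse is not expected to do. After neutralisation in excess complete medium and several washes, treated and untreated cultures will be sampled at 0, 4, 8, 24, 48 and 96 hours.

To halt replenishment, samples will receive 1% paraformaldehyde for 10 minutes, then 0.2 M glycine for 10 minutes, and a wash. We will incubate 100,000 targets with 2,000 T cells for 18 hours, verifying subsaturating responses by peptide titration.

The endpoint is the time at which (stripped − antigen-negative)/(unstripped − antigen-negative) reaches 0.5. Because evidence for DQ is very limited, each line must show near-zero initial recognition, preserved viability and stimulation after peptide pulsing.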